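End labelling is meant to count DNA breaks by having an enzyme add fluorescent nucleotides to each one. Natural nucleotides in the mixture probably get added faster, so some ends stay dark and go uncounted.

Similarly, a tagged splicing protein expressed at low levels may barely gather at laser-damaged DNA, probably because splicing already occupies most of its molecules. In both cases, two demands fall on one limited stock, and the one being measured loses out.

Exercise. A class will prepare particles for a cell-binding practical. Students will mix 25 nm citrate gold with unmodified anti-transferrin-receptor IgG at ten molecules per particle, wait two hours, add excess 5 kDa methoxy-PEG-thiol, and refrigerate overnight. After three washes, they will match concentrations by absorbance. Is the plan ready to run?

Solution. Here too, one stock has two claimants. The gold surface corresponds to the DNA ends or the protein pool, and the thiol to the natural nucleotides or splicing. Students could see little binding and wrongly infer that receptors are scarce.

Unlike those rivals, thiol probably removes a claimant already in place. Adsorbed antibody can be undetectable after backfilling and washing, despite its head start, so revise the plan to anchor it. React IgG with 2.5 equivalents of orthopyridyl disulfide-PEG-succinimidyl valerate overnight at pH 8.6 and 4 °C before coating, and budget for half remaining. Because not every laboratory sees the loss, process unmodified IgG alongside, and compare protein stripped from both washed batches by SDS-PAGE.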